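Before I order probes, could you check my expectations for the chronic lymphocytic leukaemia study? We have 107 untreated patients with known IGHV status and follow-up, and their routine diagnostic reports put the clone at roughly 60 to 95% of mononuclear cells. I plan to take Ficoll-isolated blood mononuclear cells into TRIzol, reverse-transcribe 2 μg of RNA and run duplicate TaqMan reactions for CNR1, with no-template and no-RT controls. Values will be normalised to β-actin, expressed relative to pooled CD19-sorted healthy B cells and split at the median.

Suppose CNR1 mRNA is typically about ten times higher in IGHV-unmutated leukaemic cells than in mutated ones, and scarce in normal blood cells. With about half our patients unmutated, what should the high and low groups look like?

Let's start with what goes into the tube, which is leukaemic cells plus some T cells, NK cells and monocytes. Those normal cells contribute β-actin but almost no CNR1, so they dilute our signal. Could we end up ranking patients by clone size? Going from 60% to 95% changes the signal only about 1.6-fold, or 0.7 of a cycle, against a biological difference of about 3.3 cycles. If we give mutated cells one unit and unmutated cells ten, a low-purity unmutated sample reads about 6 and a high-purity mutated sample about 0.95. Monocytes carry more actin RNA than small CLL cells, so the real dilution could be roughly two- to threefold in the least pure samples. That could swap patients near the boundary, but it would not erase a tenfold separation.

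Next we have the healthy B-cell calibrator, where scarce CNR1 means a late, noisy Ct. That could shift all our fold changes considerably, but dividing everyone by the same number leaves their ranks unchanged. We can split on ΔCt against β-actin and avoid the issue.

Finally, CNR1's coding sequence lies in one exon, so genomic DNA carried through TRIzol could inflate low readings. It would have to approach the signal in unmutated samples to spoil the split, and our no-RT controls would show that. An assay spanning a splice junction, or DNase treatment, deals with it.

So we should expect groups of 53 and 54, with the high group predominantly unmutated and the low group predominantly mutated. Because about half the patients are unmutated, the median should fall near the boundary between the two populations. Some will cross over, depending mainly on how widely expression varies within each class. The high group should also tend to need treatment earlier, which would follow from its IGHV composition without showing that CNR1 is independently prognostic.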